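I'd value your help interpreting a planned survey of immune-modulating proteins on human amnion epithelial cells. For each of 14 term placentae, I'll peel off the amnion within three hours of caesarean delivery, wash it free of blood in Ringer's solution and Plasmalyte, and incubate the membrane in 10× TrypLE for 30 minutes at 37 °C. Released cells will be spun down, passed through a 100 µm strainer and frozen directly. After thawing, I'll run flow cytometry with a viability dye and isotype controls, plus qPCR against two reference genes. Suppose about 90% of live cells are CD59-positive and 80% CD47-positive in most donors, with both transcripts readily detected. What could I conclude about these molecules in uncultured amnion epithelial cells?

Your choice of enzyme matters, because amnion also contains stromal cells, which can express both CD59 and CD47. The epithelium is an exposed single layer that TrypLE readily detaches, whereas stromal cells lie in collagen beneath the basement membrane and normally need collagenase to release them. Thirty minutes with a trypsin-like enzyme should leave that matrix largely intact, and the strainer removes tissue fragments, so your preparation should be overwhelmingly epithelial.

A little carryover could not explain your percentages anyway. Even if a generous 10% of live cells were stromal and all were positive, the epithelial cells would still be about 89% CD59-positive and 78% CD47-positive.

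You could therefore conclude that, in most term donors, the large majority of uncultured, cryopreserved amnion epithelial cells display CD59 and CD47 on their surface, with qPCR supporting expression of both genes. They carry an inhibitor of the complement membrane attack complex and a signal that restrains phagocytosis through SIRPα, without needing culture to induce either.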